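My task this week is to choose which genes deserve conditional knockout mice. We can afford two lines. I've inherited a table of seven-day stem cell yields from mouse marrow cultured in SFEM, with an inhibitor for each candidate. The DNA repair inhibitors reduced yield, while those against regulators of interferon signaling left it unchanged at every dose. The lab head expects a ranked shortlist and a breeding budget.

First I need to retest the interferon-linked candidates in polyvinyl alcohol (PVA) medium, before they sink to the bottom of my ranking. SFEM is albumin-based and favors differentiation and inflammatory cytokine output, which may make up for lost basal interferon signaling. Flat dose curves therefore don't eliminate these genes, and I could spend a year breeding the wrong mice.

I'll run each donor in both media, with vehicle and titrated inhibitor, carrying a DNA repair inhibitor as my positive control. Lineage staining and CCL5, IL-1β and IFN-β measurements will show whether PVA really is less inflammatory. From absolute day 7 stem cell numbers, I'll calculate R = inhibitor / vehicle and test whether log(R in PVA) − log(R in SFEM) falls below zero.

Any candidate unmasked this way, and confirmed with another compound, returns to contention. I'll also check target engagement, since albumin could simply be binding the drug. Neither culture tells me what dormant stem cells need in an animal, so the budget will include transplantation and label the ranking as culture-based.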